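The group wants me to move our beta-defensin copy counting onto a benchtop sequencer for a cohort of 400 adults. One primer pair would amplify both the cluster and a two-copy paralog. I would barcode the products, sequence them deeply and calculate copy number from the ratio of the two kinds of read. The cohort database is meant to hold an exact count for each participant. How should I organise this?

I should fill the exact-count field using multiplex ligation-dependent probe amplification (MLPA), and treat the sequencer's figures as copies detected. The sequencer sees only what the PCR delivers. If a primer-site variant stops one copy from amplifying, that copy supplies no reads, and the ratio settles neatly one integer too low. Extra depth and duplicate libraries will only reinforce the wrong answer.

This undercount is established for one pseudogene-based paralog ratio test in Europeans, at roughly one call in ten. I don't know the rate for our primers, but changing the readout offers no protection.

My steps are these:

1. I'll reserve enough DNA, time and money for MLPA, which needs more of each than a simple ratio test.
2. I'll use 10 probes in the cluster and 25 single-copy reference probes, so no count depends on one binding site.
3. I'll run batches of 30–50, each with reference DNAs of 2, 4, 6 and 8 copies.
4. I'll cluster the results using a likelihood threshold of 0.6.
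5. I'll store sequencing-only calls in the form "3 detected, 4 not excluded", and never add a copy without evidence.

If the group wants to keep the sequencing assay for later work, I'll compare about 50 of its confident calls with MLPA, including high counts, where undercounting is more frequent. I'll put known-copy references through both and repeat any mismatches. Persistently lower sequencing calls would show undercounting without telling me why, and would mean using multi-marker calls throughout. No mismatches would still allow up to about 6% low calls, so I'd keep the assay only for work that tolerates that, still reporting copies detected.

Should routine MLPA prove unaffordable, combining ratio tests with non-overlapping primer sites is worth trying, though I'd have to check the combination against MLPA. For this cohort, I'll order the MLPA reagents.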